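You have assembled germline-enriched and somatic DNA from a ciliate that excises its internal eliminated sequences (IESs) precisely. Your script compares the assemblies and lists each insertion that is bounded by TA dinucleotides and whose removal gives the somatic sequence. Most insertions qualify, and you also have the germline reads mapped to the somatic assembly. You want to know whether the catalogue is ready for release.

Before releasing it, retest rejected insertions as pairs of IESs, and do likewise after reassembling uncalled sites where read alignments end in clusters. Aligners merge elements separated by one or a few retained bases, so a single cut removes too much and your script discards both. Find two nearby TAs at the somatic junction, then locate them, with the same spacer, inside the germline segment. Accept two TA-bounded deletions if each reaches your minimum IES size and together they restore the somatic sequence exactly. This rescue is unbenchmarked, so confirm it with spanning reads.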